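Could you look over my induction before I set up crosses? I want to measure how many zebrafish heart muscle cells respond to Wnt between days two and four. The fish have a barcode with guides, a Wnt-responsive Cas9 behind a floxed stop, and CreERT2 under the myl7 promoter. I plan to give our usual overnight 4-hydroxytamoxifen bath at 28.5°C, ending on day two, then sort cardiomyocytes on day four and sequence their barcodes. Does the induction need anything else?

Your plan is suitable as written. Induction needs extra work when CreERT2 comes from a heat-shock promoter, since each shock seems to provide enzyme only fleetingly and many pulses in drug are needed to unlock most cells. Your driver is myl7, which keeps CreERT2 present in cardiomyocytes throughout the bath, so temperature cycling would only add handling and stress. Treat the embryos in dishes, protected from light, wash on day two and sort on day four. Process vehicle-treated siblings in parallel to measure any editing that occurs without the drug.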